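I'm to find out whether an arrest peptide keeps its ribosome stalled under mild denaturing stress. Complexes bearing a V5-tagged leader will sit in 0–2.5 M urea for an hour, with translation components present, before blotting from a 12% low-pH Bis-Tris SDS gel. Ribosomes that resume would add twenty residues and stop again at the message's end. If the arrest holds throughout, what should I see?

I'd be telling two states apart by a small difference in height, across samples that have each been handled differently. That works only if the handling has no effect of its own on migration. Denaturing gels encourage that belief, but some molecules still run according to what they went through beforehand.

Both of my possible products are peptidyl-tRNAs, and the handling is urea. A band that ran low could look like a shortened or released chain, making a sound arrest seem to have fallen apart. A downward shift could also disguise the upward step from twenty extra residues.

Even a perfect arrest, then, may not give a flat row. Peptidyl-tRNA can move faster after incubation at intermediate urea concentrations, without that implying cleavage or protein unfolding. The direction is simply an observed fact, from one protein system and with no known explanation, so I can't calculate a correction.

Because the shift depends on the attached tRNA, I can remove it. At the end of the incubation I'll take a portion from every tube, digest it with RNase A, and run it beside the rest. If the arrest holds, the digests should all sit at the arrested chain's free position. I'll judge chain length from those lanes, and measure surviving peptidyl-tRNA in the undigested ones, with each box placed by hand.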